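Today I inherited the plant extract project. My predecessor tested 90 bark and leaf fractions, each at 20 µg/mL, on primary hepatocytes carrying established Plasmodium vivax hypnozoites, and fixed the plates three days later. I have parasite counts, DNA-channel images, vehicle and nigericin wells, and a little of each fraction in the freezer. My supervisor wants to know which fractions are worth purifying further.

My first instinct is to pick the emptiest wells, but parasites vanish only when cleared, and that seems to take healthy hepatocytes. A fraction that harms the host could leave damaged hypnozoites in place and look useless, although it would work when diluted.

So I will count nuclei first, then calculate inhibition as 100 × (vehicle − test)/(vehicle − nigericin). Nontoxic fractions above about 75% go forward. Every fraction with roughly 20% or greater nuclei loss gets another run at 2 and 0.2 µg/mL, however many parasites it left. I expect most of those to be simply toxic.

Anything promising gets a duplicate threefold series of about twelve doses, with nuclei recounted. I will mark the dose causing 20% loss and plot the toxic, rebounding points without fitting them. Purification is justified only by repeatable inhibition with the host intact.

The rebound comes from compound testing on one platform, so I must check it for mixtures. If counts rise without host damage, I will look for precipitate, dispensing errors or faulty segmentation.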